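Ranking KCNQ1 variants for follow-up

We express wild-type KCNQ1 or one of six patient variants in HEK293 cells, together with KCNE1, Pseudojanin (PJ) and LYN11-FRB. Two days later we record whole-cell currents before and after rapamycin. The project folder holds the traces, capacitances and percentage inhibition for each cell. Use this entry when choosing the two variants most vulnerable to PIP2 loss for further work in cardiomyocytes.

1. Hold off ranking by percentage inhibition. PJ is active before rapamycin and, with its anchor, can almost abolish KCNQ1/KCNE1 current. The most vulnerable variant may have little left to lose and rank last.
2. Record each variant without rapamycin, with either active or phosphatase-dead PJ plus anchor. Each needs its own control because mutations can change current themselves. Aim for 10–25 cells per group, two minutes after break-in.
3. Select by fluorescence and keep cells with tiny currents, since these may be the most affected.
4. Divide currents by capacitance to allow for cell size. At each voltage, calculate basal inhibition = 1 − (mean active density / mean dead density). This step matters most, because it reveals the loss that within-cell ratios miss.
5. Where baselines match, compare after/before ratios with time-matched dead controls. Where they are reduced, base your shortlist on that loss too, because the ratio describes only surviving current.

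Results differ between labs, and recruitment has worked for KCNQ channels elsewhere, so check this in our cells before choosing.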